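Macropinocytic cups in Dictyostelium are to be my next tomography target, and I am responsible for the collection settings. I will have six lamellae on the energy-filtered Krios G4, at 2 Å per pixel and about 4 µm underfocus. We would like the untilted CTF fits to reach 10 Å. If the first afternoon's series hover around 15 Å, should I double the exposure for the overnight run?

Doubling would give me a better confidence score with about the same fitted resolution. That is how untilted images of these lamellae behave from roughly 1 to 9 e⁻/Å². The fits reach further where the lamella is thinner.

So I need thicknesses before evening. I'll patch-track the afternoon's series, reconstruct, measure each slab in IMOD, and plot fit resolution against that. I expect the slimmest to do best, with some scatter. Areas like those get the overnight slots, in 3° steps at about 3.2 e⁻/Å² per image.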